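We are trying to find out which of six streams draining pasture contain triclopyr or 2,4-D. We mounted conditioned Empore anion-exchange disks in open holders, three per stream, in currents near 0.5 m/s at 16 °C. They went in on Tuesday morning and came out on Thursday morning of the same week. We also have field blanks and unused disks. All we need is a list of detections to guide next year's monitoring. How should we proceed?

Detections like these arise when herbicide anions in passing water bind to the disk's charged sites, and an uncovered face collects them quickly. Trouble can develop after roughly a week in fast water, when bare disks may lose integrity and become hard to process. Yours were out for two days, comfortably within the one to four days suited to screening. Go ahead with the ordinary workup, as there is no reason to repeat the sampling with membranes.

1. Note each disk's condition, then dry it.
2. Spike some conditioned, unused disks with both herbicides and dry them as recovery controls.
3. Elute samples, blanks and controls with 10 mL each of 9:1 ethyl acetate/acetic acid.
4. Evaporate all the acetic acid, methylate, and analyze alongside standards.
5. Score a compound as present when its identity is confirmed and its signal exceeds your detection limit and clearly exceeds the blanks. Compare the three replicates from each stream.

You need no uptake calibration for this question. Provided recovery is acceptable, report each herbicide as detected or not detected during those two days.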